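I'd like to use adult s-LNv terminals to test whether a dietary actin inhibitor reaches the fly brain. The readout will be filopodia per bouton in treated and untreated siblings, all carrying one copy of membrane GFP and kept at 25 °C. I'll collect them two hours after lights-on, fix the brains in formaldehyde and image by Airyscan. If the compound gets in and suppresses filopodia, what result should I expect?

You are looking for the disappearance of something delicate, with a processing step between the living tissue and the count. Whenever processing can remove the same thing as the treatment, the controls have little left to lose. Very slender membrane structures can go this way, probably because they are poorly stabilised, while the larger shapes around them look perfect.

Here both the drug and the fixative would take filopodia away. Expect low counts in both groups, and possibly no difference. You could conclude that the compound never reached the brain when it had worked well.

Living s-LNv boutons carry numerous thin filopodia that are lost on fixation, and Airyscan cannot resolve what has gone. Run the assay on native GFP in unfixed brains. Dissect each in physiological saline without tugging the dorsal surface, and place it on poly-lysine-coated glass, posterior side towards the objective. Take fast, low-power stacks, aiming to finish within about 15 minutes. Alternate treated and untreated flies, over several days if necessary, to hold your circadian window. Keep the reporter dose and temperature as planned, because both may influence remodelling, and score blind, with each brain as one replicate.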